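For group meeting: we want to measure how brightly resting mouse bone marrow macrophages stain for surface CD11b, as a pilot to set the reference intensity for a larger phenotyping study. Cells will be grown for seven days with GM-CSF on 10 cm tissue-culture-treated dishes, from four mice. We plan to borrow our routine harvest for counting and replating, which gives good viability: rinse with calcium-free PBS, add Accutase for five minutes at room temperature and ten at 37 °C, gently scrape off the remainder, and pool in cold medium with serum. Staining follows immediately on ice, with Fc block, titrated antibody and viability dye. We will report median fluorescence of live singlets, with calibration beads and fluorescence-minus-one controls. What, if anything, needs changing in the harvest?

Your routine harvest has been judged by whether cells survive and replate, whereas this pilot needs them to arrive with the surface they had in the dish. So it is worth following CD11b through each step.

The initial rinse will discard floating cells, which in GM-CSF cultures include many granulocytes and dendritic-like cells. That suits a measurement of adherent macrophages. Scraping will damage some cells, but the viability dye and singlet gate deal with most of that, and pooling avoids selecting only those that detach easily. Fc block, titration and staining on ice cover the main staining problems.

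That leaves fifteen minutes in Accutase, ten of them warm. Although gentle on viability, it is a protease mixture, and CD11b is an exposed integrin subunit that helps these cells adhere. I don't know how much of your antibody's epitope it would remove, but good viability cannot tell us, because a cell can lose surface protein and remain intact. Replated cells have time to replace it, while yours go straight onto ice. Detaching cells while warm could also bring stored CD11b to the surface, so even the direction of the error is uncertain, though loss is my main concern.

Would your controls notice? The beads calibrate the instrument and the fluorescence-minus-one samples define background, but neither reports what the harvest did to the antigen. All four mice would share the bias and could agree closely. CD11b is abundant enough that the cells could remain clearly positive after a substantial loss, which might be tolerable for gating. Here, however, the intensity itself is the result, and any error would be built into the larger study's reference.

An enzyme-free cold harvest avoids both proteolysis and warm trafficking. Its cost is that macrophages cling to treated plastic, so poorer recovery could bias which cells you measure.

I would replace the Accutase step with ice-cold calcium- and magnesium-free PBS containing about 5 mM EDTA for 15 to 20 minutes, followed by gentle scraping and your usual pooling and staining. In this pilot, harvest one sister dish per mouse with Accutase and compare live yield and median intensity. Provided the cold harvest recovers a comparable population, use it to set the reference and keep it for the larger study.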